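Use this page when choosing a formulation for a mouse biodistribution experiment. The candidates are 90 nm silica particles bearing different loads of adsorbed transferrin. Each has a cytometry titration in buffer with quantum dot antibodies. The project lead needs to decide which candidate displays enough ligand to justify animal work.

1. Retitrate candidates, unwashed, in buffer and 50% transferrin-depleted mouse serum. Buffer rankings may mislead, because serum can leave just 5–20% of the signal, though supporting evidence is limited.
2. Use one particle concentration, high enough for distinct scatter, since detectable events require many particles.
3. Include serum-exposed particles washed before buffer labelling, and labelled, washed particles read in serum. Full signals exclude ligand loss and optical artefacts respectively, indicating hindered binding.
4. Verify depletion, because soluble transferrin competes.
5. Shortlist by serum plateau, then test uptake, which antibody access cannot guarantee.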